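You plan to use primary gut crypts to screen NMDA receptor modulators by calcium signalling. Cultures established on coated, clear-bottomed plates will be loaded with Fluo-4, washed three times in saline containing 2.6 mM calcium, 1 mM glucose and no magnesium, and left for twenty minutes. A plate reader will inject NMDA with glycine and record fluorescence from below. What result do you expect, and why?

Model answer. The instrument assumes that a surface layer stays in place while liquid is exchanged and squirted over it. Flow can shift anything that is weakly held. On printed gene-delivery arrays, for example, rinsing can mix up neighbouring spots, possibly by moving vector or barely attached cells.

Here the movable material is the dye-loaded crypts. Losing them in the washes would give dim wells, and displacing them at injection could give sudden shifts unrelated to calcium. I would expect weak, erratic traces, on which active compounds could be dismissed.

The specific hazard is omitting Mg²⁺ to open up the receptor response. Thin evidence indicates that established crypts can then detach rapidly, calcium notwithstanding, even though GLUTag cells manage well. I would wash and record in 1.2 mM Mg²⁺, treating negative results as inconclusive. Before screening in less, I would photograph spare wells before and after a complete mock run, injection included, and require that their crypts remain in place.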